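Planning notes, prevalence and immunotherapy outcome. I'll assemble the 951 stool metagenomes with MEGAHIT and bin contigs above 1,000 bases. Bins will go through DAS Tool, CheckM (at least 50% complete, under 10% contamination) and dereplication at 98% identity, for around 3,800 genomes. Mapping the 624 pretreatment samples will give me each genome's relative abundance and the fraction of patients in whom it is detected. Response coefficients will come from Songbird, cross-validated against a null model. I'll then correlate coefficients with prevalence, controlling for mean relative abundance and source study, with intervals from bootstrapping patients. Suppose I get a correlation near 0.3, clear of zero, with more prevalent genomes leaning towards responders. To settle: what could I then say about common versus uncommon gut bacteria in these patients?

The genomes will range from 50% to nearly 100% complete, so I should consider whether assembly quality could link prevalence to response. An incomplete genome recruits fewer reads and will be missed more often near the detection limit, which lowers its apparent prevalence. To generate the correlation, though, incompleteness would also have to push its coefficient towards nonresponders.

There is little reason for it to do so. Every patient is mapped against the same catalogue, so a genome missing half its sequence loses about half its reads in responders and nonresponders alike. Songbird's coefficient is a log fold change between those groups, and a constant factor for a given genome goes into the intercept and cancels from the comparison. Fewer reads make the estimate somewhat noisier, which tends to weaken a correlation. The loss is also only about twofold at worst, against abundances spanning several orders of magnitude, and I am already adjusting for mean abundance. Completeness is therefore not a credible source of a correlation of 0.3.

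The other adjustments set the meaning of the result. Controlling for mean abundance separates being carried by many patients from being plentiful, controlling for study addresses differences between cohorts, and bootstrapping patients reflects uncertainty from the people sampled. A correlation of 0.3 corresponds to roughly 9% of the remaining variation in coefficients, so many individual genomes will go against the trend. The coefficients describe relative abundance, and the design is observational, so the claim is one of association.

I could say that, in these patients before treatment, widely shared gut bacteria tend to be relatively enriched in those who go on to respond, while uncommon bacteria lean towards nonresponders. This is a modest trend across the community that holds after accounting for average abundance and source study.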